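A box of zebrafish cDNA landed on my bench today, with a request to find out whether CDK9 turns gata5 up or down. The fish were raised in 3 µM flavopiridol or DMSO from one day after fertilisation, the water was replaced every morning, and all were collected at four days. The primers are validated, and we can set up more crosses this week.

The natural first move is to read regulation from the day-four fold change. However, despite daily dosing, polymerase II Ser2 phosphorylation can recover by then, with Cdk9 increased and gata4 flipped from low to high. Even sustained suppression allows transcripts to rebound within a day in human cancer cells on other CDK inhibitors.

I will therefore measure gata5 and normalised phospho-Ser2 three hours into treatment and daily through harvest. My answer will come from the earliest sample whose phospho-Ser2, divided by that of same-age controls, is clearly below one.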